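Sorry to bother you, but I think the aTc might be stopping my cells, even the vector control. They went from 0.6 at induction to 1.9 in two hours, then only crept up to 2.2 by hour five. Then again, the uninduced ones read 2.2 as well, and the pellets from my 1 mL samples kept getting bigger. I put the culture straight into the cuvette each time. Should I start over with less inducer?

No, there's no need to start over or lower the aTc. Your cells are almost certainly still growing, and the plateau comes from reading them undiluted. Most spectrophotometers stop responding proportionally to cell density somewhere around OD600 0.6 to 1, and by about 2 the number barely moves even as the culture thickens. Your growing pellets show that biomass was increasing, and the uninduced cultures reaching the same 2.2 shows that the ceiling doesn't depend on aTc.

If you still have the cultures, mix them well, add 100 µL to 900 µL of fresh medium, read against that medium, and multiply by ten. Aim for a reading between 0.1 and 0.5, diluting 1:20 if necessary. I would expect a corrected value well above 2.2. Do this for both induced and uninduced cultures, since the ceiling could have hidden a difference. A somewhat lower density after induction is normal, as is some slowing by hour five.

Your 0.6 at induction should be about right, so the experiment itself is fine. The 1.9 and 2.2 are underestimates and can't be reliably corrected by calculation. If you saved the pellets and haven't lysed them, you can resuspend each in 1 mL of PBS and read a dilution for a rough estimate, although freezing makes this less accurate.

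Go ahead and harvest as planned, then check expression on a gel. Avoid using the old readings to match the loading, because the later lanes would be overloaded and could look as though they had more expression per cell. A handy rule is to resuspend the pellet from 1 mL in 100 µL of sample buffer per unit of corrected OD, so 400 µL for an OD of 4, and load 5 to 10 µL.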